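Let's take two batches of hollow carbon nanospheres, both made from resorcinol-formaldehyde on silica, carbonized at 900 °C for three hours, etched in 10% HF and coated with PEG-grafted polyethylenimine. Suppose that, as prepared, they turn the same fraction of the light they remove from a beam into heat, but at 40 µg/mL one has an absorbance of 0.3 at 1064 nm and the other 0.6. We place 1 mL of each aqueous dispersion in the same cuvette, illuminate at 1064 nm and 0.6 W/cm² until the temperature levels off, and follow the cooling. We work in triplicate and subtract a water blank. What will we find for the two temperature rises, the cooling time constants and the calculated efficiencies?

If your efficiencies came out wrong despite tidy triplicates and a good blank, one suspect would be particles changing under the beam, since the calculation uses their starting absorbance. That would require an appreciable optical change within minutes. Carbon treated at 900 °C has no delicate dye to bleach, and continuous illumination at 0.6 W/cm² leaves each sphere essentially at the water temperature. Such mild warming should neither deform the shells nor destabilize the charged, PEG-bearing coating. This failure is unlikely, and a spectrum afterwards would confirm that.

The other step those controls cannot fully check is the blank subtraction itself. Water absorbs roughly a tenth of the beam per centimetre at 1064 nm, and the particles shade it, so subtracting the full blank slightly overcorrects. That can lower both efficiencies by several percentage points, but it does so almost equally and barely affects your comparison.

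Assuming the absorbances refer to the illuminated path, the fraction of light removed is 1 − 10^(−A), which gives 0.50 and 0.75. You should therefore find a blank-corrected temperature rise about 1.5 times as large for the darker batch. The cooling time constants will be essentially equal, probably several minutes, because the same water and cuvette set the heat capacity and heat loss, while 40 µg of particles contributes nothing appreciable. The calculated efficiencies will also agree within experimental error, since dividing by the light removed cancels the factor of 1.5. The darker batch heats more because it intercepts more light.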